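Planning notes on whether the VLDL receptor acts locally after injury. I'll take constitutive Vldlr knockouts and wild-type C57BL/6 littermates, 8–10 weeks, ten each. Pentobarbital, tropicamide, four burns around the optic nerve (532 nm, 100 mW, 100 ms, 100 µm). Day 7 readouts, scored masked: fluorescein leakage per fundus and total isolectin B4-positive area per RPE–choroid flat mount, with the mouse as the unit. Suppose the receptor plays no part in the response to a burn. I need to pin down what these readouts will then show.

The knockouts should still show more leakage and a larger isolectin-positive area, even if their burns respond exactly like wild-type burns.

Vldlr-null mice develop spontaneous neovascularisation. From about two weeks of age, retinal vessels grow through the photoreceptor layer into the subretinal space. By 8–10 weeks there are numerous leaky lesions, many attached to the RPE and liable to remain on the flat mount. Both readouts sum over the eye, so they compare four burns in wild types with four burns plus existing disease in knockouts. Masking and littermate controls cannot remove that excess, which would look like an exaggerated injury response.

I should add angiography before lasering and unlasered eyes of both genotypes, then measure each mapped burn separately. Spontaneous lesions may still merge with burns, and the diseased retina may respond differently. To test a local role after injury, the better design is inducible deletion in the adult eye, with the absence of lesions confirmed before lasering.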